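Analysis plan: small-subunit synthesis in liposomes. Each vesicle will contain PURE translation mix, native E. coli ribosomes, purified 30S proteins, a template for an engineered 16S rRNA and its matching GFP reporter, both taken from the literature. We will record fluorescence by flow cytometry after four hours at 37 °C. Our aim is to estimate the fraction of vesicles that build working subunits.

Gating against reporter-free vesicles would count any GFP made by native ribosomes as assembly. Published orthogonal Shine–Dalgarno (SD) sites give mixed results across labs, leaking anywhere from undetectably to about a tenth of normal expression, so we will qualify ours first.

1. In bulk PURE, we will run the candidate and a normal-SD reporter with native and engineered subunits separately, alongside a blank without 16S.
2. Leak will be native output from the candidate divided by native output from the normal reporter. Discrimination will be engineered output divided by native output, both from the candidate.
3. If the candidate leaks, we will try complementing both the standard strong SD and the 16S anti-SD, preserving antiparallel pairing and start-codon spacing, and supplying purified bS1. This can lower leak to background, around 2%, but we will remeasure it.
4. We will choose by low leak and high discrimination. New subunits may read other messages, since detection requires only that native ribosomes ignore the reporter.

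Vesicles lacking only the 16S template will set the positive gate.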